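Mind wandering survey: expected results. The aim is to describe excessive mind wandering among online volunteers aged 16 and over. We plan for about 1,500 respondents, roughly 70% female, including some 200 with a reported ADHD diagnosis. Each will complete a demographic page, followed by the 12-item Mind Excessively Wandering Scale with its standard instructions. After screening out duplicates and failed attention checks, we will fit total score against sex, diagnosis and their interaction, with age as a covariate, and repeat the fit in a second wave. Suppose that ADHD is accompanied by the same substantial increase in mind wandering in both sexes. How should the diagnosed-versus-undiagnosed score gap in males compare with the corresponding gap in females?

Let's start with what we actually observe, which is twelve ratings summed to a score from 0 to 36. An equal rise in mind wandering gives an equal rise in score provided the scale responds similarly in both sexes, so we should ask where that could fail.

First, people might read or rate the items differently according to sex or diagnosis. If women simply rated everything a little higher, that would cancel when we subtract undiagnosed women from diagnosed women. If a diagnosis made everyone readier to endorse symptoms, both gaps would grow together. To distort our comparison, we need a bias specific to one sex with ADHD, or a scale that responds more steeply in one sex. For an illustrative gap of ten points, a three-point discrepancy would take about 30% more sensitivity, or three items each shifting a whole response category. These items ask in plain language about restless, hard-to-control thoughts, with little obviously gendered content, so a distortion that large is unlikely. We can check it with an item-level invariance analysis.

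Second, we could run into the ceiling. Some diagnosed respondents will score near the maximum, but to compress one gap appreciably more than the other, one sex would have to start much higher. We have no reason to expect so large a baseline difference.

Now let's put in rough numbers. If diagnoses follow the overall sex ratio, we have about 60 diagnosed males and 140 diagnosed females. Assuming a standard deviation near eight, the difference between the gaps has a standard error of roughly 1.3 points, so a point or two either way would be unremarkable.

We should therefore expect about the same gap in males and females: substantially higher scores with ADHD in both, a sex-by-diagnosis interaction near zero, and the same pattern in the second wave.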